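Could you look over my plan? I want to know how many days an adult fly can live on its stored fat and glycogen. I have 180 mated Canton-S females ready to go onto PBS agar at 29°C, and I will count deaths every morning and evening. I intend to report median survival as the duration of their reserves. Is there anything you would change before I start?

PBS agar is customary, but flies can die on it days before their reserves require. Use the holidic diet's mineral base, which can extend survival to about ten days at most.

Per litre, autoclave 20 g agar, cool to 60°C, and add sterile buffer (3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃). Separately add 250 mg each of CaCl₂·6H₂O and MgSO₄, 25 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O.

Evidence is limited, so run PBS alongside, and measure triglyceride and glycogen near death.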